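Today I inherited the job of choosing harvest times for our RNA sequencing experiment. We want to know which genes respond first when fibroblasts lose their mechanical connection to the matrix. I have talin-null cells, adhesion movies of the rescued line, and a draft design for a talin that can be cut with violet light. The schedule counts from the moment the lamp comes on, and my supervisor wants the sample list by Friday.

Ordinarily I'd insert PhoCl and call illumination time zero, but talin may stay connected even under intense light, leaving me sequencing photodamage. I'll instead split talin after residue 447 and bridge it with AsLOV2-Zdk2, which carries its load for minutes in darkness. I want V416L because it reconnects slowly. I'll start repeated 458 nm pulses around 3 mW/cm² and watch for the rod leaving the head, followed by collapse within tens of seconds. That verified release sets time zero. Each harvest also needs an equally illuminated, light-insensitive AsLOV2 control.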